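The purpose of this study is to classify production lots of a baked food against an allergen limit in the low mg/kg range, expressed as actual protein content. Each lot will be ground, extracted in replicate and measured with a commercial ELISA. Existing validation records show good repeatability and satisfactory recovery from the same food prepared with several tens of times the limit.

Recovery will first be measured at the limit and on both sides of it, using references with the allergenic ingredient added before baking. The existing figure cannot substitute, because a recovery near 80% at high levels can be less than half at trace levels. Lots could then be reported at about half their content with excellent repeatability. Support for that magnitude is limited, so our references will establish it for this food.

A diluted premix will supply 0.5, 1, 2 and 5 times the limit, accompanied by a blank. True concentration will be target protein added per finished mass. All levels will undergo replicate extraction with the lots.

A single factor will be allowed only where mean reading divided by true concentration is constant. Otherwise, content will equal c1 + (y − y1)(c2 − c1)/(y2 − y1), for sample reading y and bracketing references with readings y1 and y2 and contents c1 and c2. Nothing will be extrapolated below the lowest dosed reference.

Release will require a reading below that of an independently prepared reference at the limit, by a margin exceeding the measurement uncertainty.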